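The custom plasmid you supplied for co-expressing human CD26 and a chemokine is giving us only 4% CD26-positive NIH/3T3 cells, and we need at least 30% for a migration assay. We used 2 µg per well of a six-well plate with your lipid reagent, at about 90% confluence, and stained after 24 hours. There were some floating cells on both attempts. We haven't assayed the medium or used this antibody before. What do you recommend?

We recommend repeating at 60 to 70% confluence and staining at 48 hours. Low transfection efficiency is the likeliest cause, because NIH/3T3 cells take up and express DNA poorly as they become contact inhibited.

Seed about 150,000 cells per well the day before. Try 2 µg DNA with 4, 6 and 8 µL reagent, forming complexes in serum-free medium and leaving out antibiotics. The floating cells may reflect toxicity, so change the medium after four to six hours and include a well with half the DNA and lipid.

The staining could also be underreporting. Confirm that the antibody recognizes human CD26, and test it on activated human T cells or Caco-2 cells. Stain unfixed, gently detached cells with a viability dye.

To distinguish these causes, include a GFP plasmid well and assay the medium for chemokine against a mock control. Low GFP indicates poor delivery. Good GFP and chemokine suggest a CD26 detection or expression problem. If GFP and the antibody control both work but CD26 stays low, send us the results and lot number so we can investigate the construct.

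In that case, also check whether the map reads chemokine-2A-CD26. CD26 is a type II membrane protein, and placing one after a secreted protein and 2A can nearly abolish surface display while secretion looks normal. This may not hold for CD26, so we would compare a CD26-first version, checking surface staining and enzyme activity.

If poor delivery keeps you below 30%, use electroporation, magnetic enrichment or a stable pool. Before the migration assay, note that CD26 cleaves several chemokines, including CXCL10 and CXCL12, so include a sitagliptin control.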